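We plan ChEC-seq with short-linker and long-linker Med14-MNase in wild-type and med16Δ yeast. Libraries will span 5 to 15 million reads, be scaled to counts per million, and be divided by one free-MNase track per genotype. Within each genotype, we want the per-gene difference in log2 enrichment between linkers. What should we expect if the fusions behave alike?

Unequal depth is the obvious worry, but your scaling puts the libraries on a common footing.

More interesting is your division by a control measured in a mutant. A reference that differs between the things compared can invent or conceal a difference. In pull-downs, for instance, a binding partner can keep more bait protein on the beads, so dividing by recovered bait flatters weak binders. Likewise, a deletion can raise free-MNase signal and make binding look lost relative to wild type.

Your comparisons, however, stay within a genotype, where both linkers share a denominator. However inflated it is, it cancels when you subtract their log ratios. Expect differences scattered around zero in both backgrounds. Divide by free MNase as planned, and report long minus short for each gene.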